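Dear student,

What if a control does some of the treatment's work? Worm researchers feed L-glucose, the unmetabolised mirror image of glucose, to control for osmotic effects. Yet it can reproduce the glucose response, possibly through shared chemical reactivity, so a real effect vanishes in the subtraction.

Fly researchers silence neurons with tetanus toxin light chain and compare their branching with that under an inactivated version. This too can slightly alter branching, perhaps through leftover activity. In both cases, it takes a plainer control to show that the baseline has moved. Now to your plan.

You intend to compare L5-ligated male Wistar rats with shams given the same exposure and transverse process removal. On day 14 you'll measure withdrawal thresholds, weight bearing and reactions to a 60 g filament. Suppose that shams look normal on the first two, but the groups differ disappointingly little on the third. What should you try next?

Your only reference has itself been through a good deal, and whatever it shares with the treatment cancels. Bone removal is your mirror-image sugar. If it heightens reactions to strong forces, you could dismiss a working model as weak.

Day-14 shams can indeed remain hyperalgesic on the operated side despite normal thresholds and weight bearing. Not every lab finds this, so check before changing your ligatures.

Add age-matched naive rats, and test both hind paws before surgery and on day 14. Apply filaments from about 0.008 to 100 g, five times each, grading reactions from 0 (none) to 4 (licking or biting). Calculate the area of the curve above a mean score of 1.2, from each paw's preoperative threshold upward. Then compare the change in shams with the change in naive rats.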